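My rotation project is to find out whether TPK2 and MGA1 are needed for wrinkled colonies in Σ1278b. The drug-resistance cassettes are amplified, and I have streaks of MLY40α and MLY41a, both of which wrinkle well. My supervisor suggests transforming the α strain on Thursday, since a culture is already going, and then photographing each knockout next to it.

I should switch parents before Thursday. Despite its healthy wrinkles, MLY40α has RIM15 truncated by a 1216G>T substitution. Either deletion would erase much of the structure there, while doing little with functional RIM15, so my side-by-side photographs would overstate both genes' importance.

I will confirm by sequencing that our MLY41a has intact RIM15, transform it, and use it as the control. If we want α versions, I will repair RIM15 first and compare them with the repaired α parent, because that mating type is slightly less wrinkled in its own right.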